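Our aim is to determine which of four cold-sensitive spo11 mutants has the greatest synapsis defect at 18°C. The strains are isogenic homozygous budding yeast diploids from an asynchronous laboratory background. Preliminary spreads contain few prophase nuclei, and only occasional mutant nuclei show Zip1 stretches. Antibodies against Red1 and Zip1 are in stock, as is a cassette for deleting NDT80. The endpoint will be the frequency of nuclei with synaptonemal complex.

We will leave NDT80 intact. Enriching nuclei through a lengthy arrest can produce widespread synapsis in one severe mutant while hardly affecting another, so even their order could change.

Red1 staining will match stages instead. Each strain will be collected when a pilot at 18°C shows Red1-positive nuclei and synapsis peaking. We will examine at least 100 Red1-positive nuclei and report the fraction with two or more Zip1 lines. Sparse samples will require more spreads. A ranking will be accepted only if the preceding and following time points support it.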